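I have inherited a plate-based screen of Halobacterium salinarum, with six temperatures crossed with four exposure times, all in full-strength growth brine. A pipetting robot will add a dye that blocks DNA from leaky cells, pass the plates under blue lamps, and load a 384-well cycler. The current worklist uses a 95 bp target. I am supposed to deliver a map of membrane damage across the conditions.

Automation won't help propidium monoazide overcome salt or the S-layer, so I would underestimate damage. I need two changes. Before dye addition, I'll exchange the brine for 2 M NaCl, 25 mM KCl and 15% sucrose, then disaggregate the S-layer with 5 mM EDTA for ten minutes. Sucrose supports the resulting spheroplasts, preserving live signal. I'll also lengthen the target to about 580 bp. Length alone buys around six cycles of dead-cell suppression, spheroplasting alone around three, and both over ten. Every plate gets live and killed controls, with and without dye.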